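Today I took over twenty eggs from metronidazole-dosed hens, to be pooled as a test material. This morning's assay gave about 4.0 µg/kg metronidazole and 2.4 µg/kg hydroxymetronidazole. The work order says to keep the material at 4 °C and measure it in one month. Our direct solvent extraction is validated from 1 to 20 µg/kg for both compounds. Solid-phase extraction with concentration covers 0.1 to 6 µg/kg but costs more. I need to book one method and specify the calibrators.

Today's values make direct extraction look adequate, but I have to choose for what will be in the tube next month. Refrigerated egg can lose most of both residues in that time.

For a month at 4 °C, my planning calculation is 4.0 × 0.40 = 1.6 µg/kg for metronidazole and 2.4 × 0.25 = 0.6 µg/kg for hydroxymetronidazole. The parent would be uncomfortably near the direct method's limit, and the metabolite would be below it. Adding deuterated standards on extraction day does nothing about earlier losses.

The best move is to get the work order changed today. I would homogenise the pool, assay it for a baseline and freeze single-use aliquots at −20 °C. Both compounds should then hold for the month, so the cheaper extraction would serve, with matrix-matched calibrators at 1, 2, 3, 5 and 10 µg/kg. Freezing next week would save only what was left by then.

If 4 °C is a firm requirement, I will book solid-phase extraction. My calibrators in blank egg will be 0.1, 0.25, 0.5, 1, 2.5 and 5 µg/kg. These stay within the validated range, reach well below 0.6 and still cover the starting concentration if little is lost.

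I want that margin because the multipliers come from sparse evidence, and my pool may decline at another rate. At two weeks I will measure three aliquots against fresh standards and divide their mean by the baseline. Raising the monthly fractions to the power 0.5 suggests about 0.63 and 0.50 remaining, though that assumes first-order loss, which is unproven. A much steeper fall would leave me time to revise the plan.

The final report will give the concentrations actually found, without any storage correction, and state how long the material was held and at what temperature.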